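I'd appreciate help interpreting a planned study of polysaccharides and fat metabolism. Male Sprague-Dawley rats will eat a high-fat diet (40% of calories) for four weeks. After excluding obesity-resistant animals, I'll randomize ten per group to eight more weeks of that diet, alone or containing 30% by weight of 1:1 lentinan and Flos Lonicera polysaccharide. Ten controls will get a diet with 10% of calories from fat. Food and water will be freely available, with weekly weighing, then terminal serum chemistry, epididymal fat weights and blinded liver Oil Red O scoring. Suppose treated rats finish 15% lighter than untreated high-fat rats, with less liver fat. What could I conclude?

The figure that matters most here is 30% by weight, because at that level you are substantially changing the diet. These polysaccharides are largely indigestible and yield only some energy through fermentation. If they displace whole diet, food supplying roughly 4.6 kcal/g falls to about 3.2 to 3.8 kcal/g, around the level of a typical low-fat control. Fat, protein and micronutrients per gram also fall by 30%.

Rats can compensate for dilution, but yours would need to eat roughly 20 to 40% more, while the bulk, viscosity and unfamiliar taste may well make them eat less. A sustained calorie shortfall of around a fifth over eight weeks could plausibly explain the whole weight difference, along with smaller fat pads, better serum lipids and less liver fat. None of your planned measurements separates that from a specific metabolic action.

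You could conclude that this formulation reduces weight gain and liver fat, but not that the polysaccharides directly alter fat metabolism. Lower energy intake is the likeliest main explanation. I would record food intake and spillage, add a high-fat group with 30% cellulose and matched nutrients, and include a group pair-fed to the treated rats' calorie intake. A benefit beyond those controls would support an effect particular to your mixture.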